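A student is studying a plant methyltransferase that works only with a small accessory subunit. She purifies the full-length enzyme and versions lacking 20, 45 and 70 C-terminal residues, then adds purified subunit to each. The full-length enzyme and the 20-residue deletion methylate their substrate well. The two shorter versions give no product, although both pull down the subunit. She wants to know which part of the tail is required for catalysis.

**Question 1. Do these results show that catalysis requires residues missing from the 45-residue deletion?**

They do not. The subunit may act as a chaperone, covering a surface that otherwise aggregates. An intact enzyme made alone may recover because its tail recruits the subunit, while a shortened one may need protection from the moment it is made. The full-length control therefore cannot vouch for the deletions. Nor can the pull-down, since an inactive protein can still bind.

**Question 2. What should she do next?**

Above all, she should co-express each deletion, and the full-length enzyme, with the subunit from a dual-expression vector. She should capture the complexes through an N-terminal enzyme tag and gel filter them, discarding aggregates. If several stoichiometries appear, she should separate them by ion exchange and check their masses by light scattering, if available.

After measuring both proteins on a calibrated gel, she should assay at equal enzyme concentration, adding free subunit until the rate plateaus, because dilution can separate weak complexes. Alongside, she should assay each enzyme purified alone, with and without saturating subunit. Subunit alone and a co-expressed catalytically dead mutant control for contaminating activity. Finally, she should divide each initial rate per enzyme by the full-length value from the same route, and measure substrate kinetics for active constructs.

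**Question 3. How should she interpret the outcome?**

Activity by both routes makes the region dispensable in vitro, though perhaps not in the plant. Activity only after co-expression means it is unnecessary for catalysis but probably aids assembly or recovery from aggregation. Inactivity by both suggests a real requirement, provided a soluble, unaggregated complex formed. If no subunit co-purifies, she should suspect binding or folding.

Evidence for such rescue is thin, rescue may be partial, and the mechanism is inferred. She can test it by following light scattering while slowly heating the enzyme with zero to two equivalents of subunit. The subunit should delay aggregation, and an unrelated protein should not.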